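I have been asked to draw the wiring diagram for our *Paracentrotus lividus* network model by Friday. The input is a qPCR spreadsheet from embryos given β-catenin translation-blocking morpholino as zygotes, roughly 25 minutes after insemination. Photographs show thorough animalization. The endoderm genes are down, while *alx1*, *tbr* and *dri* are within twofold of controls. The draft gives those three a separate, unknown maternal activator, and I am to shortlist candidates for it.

Before I hunt for that activator, do these data require one? The zygotes had 25 minutes to translate β-catenin, and the morpholino would have left that protein alone. In this species, about 20 minutes' worth brings skeletogenic transcripts to roughly control levels. I would therefore get this spreadsheet even with fully dependent genes. The photographs cannot help, since early and late blocks both animalize.

Dropping the link would make our model predict skeletogenic activation without any β-catenin, which is wrong. The shortlist can wait while I request the following.

1. We inject unfertilized eggs and then inseminate, keeping controls and siblings injected at 25 minutes.
2. We run qPCR at about 10 and 15 hours, including *foxA* and *gcm* to confirm morpholino activity.
3. We stain for *tbr* in situ, because totals can conceal a disturbed pattern.

Any gene lost only in the egg-injected group goes downstream of β-catenin, though not necessarily directly, with a note that brief production suffices. Friday's diagram will show those links as expected but untested by our data.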